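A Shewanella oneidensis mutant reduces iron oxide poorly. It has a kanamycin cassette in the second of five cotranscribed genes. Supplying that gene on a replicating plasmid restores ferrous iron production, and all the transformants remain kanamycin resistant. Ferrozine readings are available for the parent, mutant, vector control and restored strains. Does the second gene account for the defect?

Start with what the cassette can do. It breaks gene two and may silence genes three to five, so recovery could come from reversing either loss.

Next, the plasmid shares sequence with the chromosome. Although it replicates independently, it can cross over downstream of the cassette, placing its promoter and an intact gene ahead of the remaining operon. The cassette stays, so resistance persists. An empty vector lacks the shared sequence and cannot do this. Every transformant has the same opportunity, so all may agree.

Both explanations therefore predict the existing readings. They differ in downstream expression and chromosome structure, which dictates the tests. Evidence for the crossover route is limited and indirect, so examine your own clones.

Measure downstream transcripts or proteins in all four strains, sampling the ferrozine cultures. Look for integration by vector-to-chromosome junction PCR, and for repair with primers outside the cloned region.

Recovery with downstream genes still silent means gene two suffices. Restored expression leaves the gene unidentified. In that case, supply only genes three to five, verify their expression and repeat the assay.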